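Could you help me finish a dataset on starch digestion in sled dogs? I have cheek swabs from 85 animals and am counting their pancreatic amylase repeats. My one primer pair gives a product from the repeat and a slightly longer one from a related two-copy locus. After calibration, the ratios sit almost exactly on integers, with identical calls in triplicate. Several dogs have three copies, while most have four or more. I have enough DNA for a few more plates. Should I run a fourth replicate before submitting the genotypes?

Spend that DNA on different primers. A variant in a primer site can hide one whole repeat, so a four-copy dog would give a perfect three however often you repeated it. Retype the dogs, including the cleanest, until you have about three ratio assays with non-overlapping primer sites and different reference loci. Compare signed differences, and investigate dogs that read one lower in a single assay before averaging. Until the markers agree, keep your observed integers but submit them as assay-specific estimates, such as "3 detected, 4 not excluded".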